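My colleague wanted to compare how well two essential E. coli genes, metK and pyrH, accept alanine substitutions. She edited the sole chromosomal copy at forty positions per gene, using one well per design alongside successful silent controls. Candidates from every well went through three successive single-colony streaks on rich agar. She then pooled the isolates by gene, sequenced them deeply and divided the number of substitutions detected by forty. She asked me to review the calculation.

The calculation is appropriate. Detection overstates tolerance when cells are collected so soon after editing that those with a broken essential gene are still around, probably sustained by enzyme made earlier. Because this grace period differs among genes, freshly recovered pools usually need about 15 further generations, and a check that losses have levelled off, before they are compared.

Her isolates, however, had been streaked three times before they entered a pool. Forming a visible colony from one cell takes roughly twenty or more doublings, and each lineage did that repeatedly. Any inherited enzyme was diluted away long before sequencing. A substitution found in these isolates has already shown that it permits sustained growth, so passaging the pools would add little.

She should go ahead and report the detected substitutions over forty for each gene, with the silent controls as evidence that editing worked. The legend should define tolerance as colony formation on rich agar, since presence does not establish a normal growth rate.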